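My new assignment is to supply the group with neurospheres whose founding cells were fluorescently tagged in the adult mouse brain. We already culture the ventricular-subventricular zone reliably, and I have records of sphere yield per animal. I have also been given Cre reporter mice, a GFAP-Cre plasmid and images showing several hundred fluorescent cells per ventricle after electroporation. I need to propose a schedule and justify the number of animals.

Anyone's first thought would be to electroporate, allow some weeks for tagged stem cells to feed the sphere-forming pool, and multiply yield by transfection efficiency. That arithmetic promises a few percent labeled spheres. I should really expect next to none, even after eight weeks.

What matters is which cells take up the DNA. From the adult ventricle, they are mostly cells of the ependymal layer, despite the GFAP promoter. They give rise to a trickle of neurons, so finding labeled neurons would not show that I had reached sphere founders.

My proposal will therefore rest on GFAP-CreERT2 reporter mice given tamoxifen. I will have to disclose that astrocytes deeper in the tissue recombine as well. Transfecting cultured spheres would be easier, but the group needs the tag applied in the animal.

I will begin with roughly three induced mice and three electroporated mice. The second group is worthwhile because the evidence is thin, covering one protocol in young adults, and rare late contributions are possible. The induced mice will show that I can grow and detect labeled spheres, while sections from parallel electroporated animals will show whether the plasmid went in.

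Before plating, I will commit to a size cutoff. Otherwise I could fool myself at two weeks, when fluorescent clusters from electroporated cells are most numerous. They stop at 5-10 cells and have mostly vanished by four weeks, so they get their own tally. I will passage everything that seems positive, and I will not spend time trying to coax stalled clusters along with feeding, FGF2 or LIF.

Only full-sized spheres will enter my labeled fraction, p. The animal request will be our target divided by (p × spheres per mouse). Should a method give no positives among N spheres, I will record an approximate 95% upper limit of 3/N, which ignores variation among mice, and request no further animals for it.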